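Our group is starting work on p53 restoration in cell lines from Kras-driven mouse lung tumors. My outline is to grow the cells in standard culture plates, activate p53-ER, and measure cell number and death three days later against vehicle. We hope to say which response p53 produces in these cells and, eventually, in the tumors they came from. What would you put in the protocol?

Every death measurement in your outline comes from cells on plastic. In these lines, p53 slows proliferation there and in Matrigel, but apoptosis can appear at 72 hours only in the gel. The tumors show both responses, so plates alone could wrongly suggest arrest without killing.

The reason is unresolved. The gel may allow death that does not occur on plastic, or it may trap dying cells that would otherwise wash away. Under either explanation, you should measure death in both formats.

Start by plating each line on plastic and embedding it in three parts Matrigel to two parts DMEM/F12. Give 100 nM 4-hydroxytamoxifen or vehicle. Include cells without p53-ER in each format, and deal with drug toxicity first if they die.

After 72 hours, use calcein AM and ethidium homodimer to find the dead fraction, comparing each culture with vehicle in the same format. To identify that death as apoptosis, one option is to fix parallel gels in 2% paraformaldehyde followed by 1% glutaraldehyde, for an hour each, and stain overnight for cleaved caspase-3 at 1:200.

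Labs do not all get the same result, so test the difference yourself. On days one, two and three, score caspase-positive cells against vehicle in gels, washed monolayers, and monolayers combined with every floating cell, including those in spent medium. Keep washed plates if they match the gels' rise, always collect floating cells if those are needed to close the gap, and retain both formats if it stays open. If nothing rises, confirm p21 induction and test the stain on known apoptotic cells.

Matrigel does not always predict what tumors do. Before extending your claim to mice, run TUNEL on tumors 24 hours after restoring p53, and score high-grade lesions separately.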